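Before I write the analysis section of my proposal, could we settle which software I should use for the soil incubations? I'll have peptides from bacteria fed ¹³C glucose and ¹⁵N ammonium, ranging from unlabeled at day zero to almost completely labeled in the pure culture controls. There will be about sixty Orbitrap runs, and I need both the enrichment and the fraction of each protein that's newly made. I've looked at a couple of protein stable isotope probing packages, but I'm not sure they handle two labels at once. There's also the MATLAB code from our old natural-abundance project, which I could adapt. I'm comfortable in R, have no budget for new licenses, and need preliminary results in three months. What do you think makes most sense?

I would use free software for identification and write only the isotope fitting in R. MetaProSIP, part of OpenMS, reports both quantities you need, but its standard workflow assumes one labeled element. Adapting the MATLAB code would probably mean rewriting most of it, although it could check your natural-abundance calculations. If it uses isotopicdist, changing only the abundances can misplace peptide peaks by several ppm near full enrichment, where your controls will be.

One design choice could save you that work. If the incubations haven't started, run parallel bottles with both substrates but only one labeled in each, and use MetaProSIP directly. This adds runs, but it is the most reliable way to get separate enrichments, because the two labels largely overlap at routine Orbitrap resolution.

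If you need both labels together, I would propose this workflow:

1. Convert the files to mzML and search the unlabeled samples with Comet or Sage at 1% FDR, ideally against a matched metagenome. Ordinary searches miss heavily labeled peptides, so include unlabeled references from later time points and for the pure cultures.
2. Align retention times and extract each identified peptide's full isotope range, using mzR or Spectra.
3. Calculate patterns across a grid of enrichments with enviPat or IsoSpecR, and fit mixtures of unlabeled and labeled envelopes by nonnegative least squares. First check that a simulation at 100% gives the unlabeled monoisotopic mass plus 1.0033548 Da per carbon and 0.9970349 Da per nitrogen, well within 1 ppm.
4. Report the labeled envelope's enrichment and its share of the total signal, which estimates the newly made fraction. Take protein medians from at least two or three peptides, and report combined enrichment unless controls show that you can separate the elements. That takes peak matching within about 1 ppm, since carbon and nitrogen can trade off to give nearly identical envelopes.
5. Validate with unlabeled and labeled culture digests mixed at, say, 10, 50 and 90%. Expect the new fraction to be poorly determined when enrichment is only a few percent, because the envelopes merge.

Allow a month to get this working on the controls, a month for a dozen soil runs, and the remainder for figures, leaving the full sixty for the funded project. If the fitting is still unreliable after six weeks, use a small single-label experiment with MetaProSIP for your preliminary results.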